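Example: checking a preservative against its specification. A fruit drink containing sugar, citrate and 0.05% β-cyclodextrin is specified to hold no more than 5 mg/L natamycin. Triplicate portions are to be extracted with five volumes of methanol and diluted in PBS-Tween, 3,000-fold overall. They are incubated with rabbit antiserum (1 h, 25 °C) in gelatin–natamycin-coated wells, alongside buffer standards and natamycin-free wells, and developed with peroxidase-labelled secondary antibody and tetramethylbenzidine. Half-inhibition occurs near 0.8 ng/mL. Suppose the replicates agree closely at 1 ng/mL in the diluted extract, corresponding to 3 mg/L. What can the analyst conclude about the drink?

Follow a natamycin molecule from the bottle. There it meets about 0.44 mM β-cyclodextrin and may spend some of its time complexed, but it continually enters and leaves the cavity. Methanol weakens that association and keeps it dissolved. After the full dilution, cyclodextrin is only about 0.15 µM, and the molecule has an hour to meet a much tighter-binding antibody.

For a true 5 mg/L to read as 3, 40% would have to stay hidden, requiring a binding constant of several million per molar. Even a generous rough value of 10,000 per molar hides only about 0.15%, so the molecule is effectively as free as one in your standards.

The rest of its surroundings should also resemble the standards. Methanol is below 0.2%, the sugar is greatly diluted, and PBS overwhelms the citrate. The reading lies near half-inhibition, where the assay measures well.

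The analyst can conclude that the sampled drink contains about 3 mg/L natamycin and meets the 5 mg/L limit. No correction for cyclodextrin is needed.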